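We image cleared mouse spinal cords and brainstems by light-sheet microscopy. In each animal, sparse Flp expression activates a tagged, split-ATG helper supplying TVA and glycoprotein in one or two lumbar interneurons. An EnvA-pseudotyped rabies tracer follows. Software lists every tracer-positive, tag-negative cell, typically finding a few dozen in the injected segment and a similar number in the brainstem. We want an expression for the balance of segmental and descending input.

Start from the two ways a cell becomes labelled. It can receive tracer from a starter, or admit it directly because the helper leaked TVA without Flp. Leaky cells apparently make too little tag to detect and too little glycoprotein for distant spread, so the software lists them as segmental inputs. Neither split-ATG design nor clean pseudotyping prevents this.

With T transsynaptically labelled local cells and B background cells, the segmental count is L = T + B. The brainstem count D has no such term. Thus L/D overshoots by B/D, which matters because B can rival T with so few starters.

Omitting Flp sets T to zero and exposes B. Prepare several such animals, matching batches, doses, coordinates, imaging and survival time, since labelling accumulates. Confirm that their brainstems are unlabelled. Then:

Corrected ratio = (mean L − mean B)/mean D.

Bootstrap both groups of animals for an interval. Finally, calculate (L − Bmax)/D for each cord using the highest control count, and claim only what survives. Retain cords with L ≤ Bmax, reporting their segmental labelling as indistinguishable from background.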